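Nanopore sequencing identifies microbes in blood cultures by threading their DNA through tiny pores. Removing human cells first can leave impure extracts that quickly stop the pores working, probably through contaminant carryover.

Enzyme cycling measures oxidised glutathione by reaction speed. Samples washed with ethyl acetate run slowly, probably because some solvent stays behind. In both, what arrives with the target seems to obstruct its measurement.

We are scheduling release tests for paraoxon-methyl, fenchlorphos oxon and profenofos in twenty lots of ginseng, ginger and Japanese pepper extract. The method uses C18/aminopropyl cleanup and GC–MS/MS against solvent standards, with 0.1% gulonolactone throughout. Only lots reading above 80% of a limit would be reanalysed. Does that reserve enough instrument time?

The cutoff assumes that impure samples respond like pure standards, but carried-over material can shrink their signals.

| Method | Carried along | Consequence |
|---|---|---|
| Sequencing | Probably contaminants | Lost reads |
| Cycling | Probably solvent | Low estimate |
| GC–MS/MS | Herbal matrix | Failing lots escape reanalysis |

In this extract, paraoxon-methyl and fenchlorphos oxon can register around half their actual level instead of the expected excess. The protectant helps profenofos but, combined with matrix, may suppress these two. A reading at 60% of the limit could therefore mean 120%.

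Book time to hold and requantify every lot above roughly 40% of the limit for either oxon, or 60% for profenofos, which can still read nearly a third low. Allow first for validating matrix-matched calibration, with triplicate spikes at the limit giving 70–120% recovery and at most 20% relative standard deviation.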